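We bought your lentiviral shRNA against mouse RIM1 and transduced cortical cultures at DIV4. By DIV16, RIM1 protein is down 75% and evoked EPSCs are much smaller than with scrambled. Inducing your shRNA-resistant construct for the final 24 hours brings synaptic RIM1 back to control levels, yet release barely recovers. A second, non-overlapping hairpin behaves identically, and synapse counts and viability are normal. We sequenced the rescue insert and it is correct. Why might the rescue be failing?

My best bet is that 24 hours is too short to restore RIM1's partners. RIM1 stabilizes Munc13-1 and recruits calcium channels, so after twelve days of knockdown, these may recover well after RIM1 itself. Two matching hairpins make an off-target effect unlikely, but both could deplete the same partners.

Induce the construct from DIV4, DIV12 and DIV15 in sister cultures and record them all at DIV16, including inducer-treated scrambled controls. Stain for Munc13-1, CaV2.1 and RIM-BP2 at Bassoon puncta in parallel, including uninduced knockdown cultures. Partner mRNAs might also fall, though this is uncertain in mouse neurons, so check by qPCR. If partners are down, report a combined perturbation and test their contribution by restoring them, starting with Munc13-1. Recovery after four days suggests slow reassembly, while rescue only from DIV4 suggests a developmental requirement.

If continuous expression also fails, suspect the construct's design. Both hairpins may remove RIM1 alpha, RIM1 beta and several splice variants, while the cDNA restores only one. A tag can also impair function despite normal localization. Try untagged, full-length RIM1 alpha, then add the other depleted isoforms.

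To locate the remaining defect, apply 500 mM sucrose for about five seconds. A small response indicates impaired priming, whereas a normal response with a raised paired-pulse ratio points toward calcium influx or coupling.

Also check what fraction of neurons express the rescue, since EPSCs depend on the inputs to the patched cell. If coverage is patchy, put the hairpin and rescue in one vector or use paired recordings.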